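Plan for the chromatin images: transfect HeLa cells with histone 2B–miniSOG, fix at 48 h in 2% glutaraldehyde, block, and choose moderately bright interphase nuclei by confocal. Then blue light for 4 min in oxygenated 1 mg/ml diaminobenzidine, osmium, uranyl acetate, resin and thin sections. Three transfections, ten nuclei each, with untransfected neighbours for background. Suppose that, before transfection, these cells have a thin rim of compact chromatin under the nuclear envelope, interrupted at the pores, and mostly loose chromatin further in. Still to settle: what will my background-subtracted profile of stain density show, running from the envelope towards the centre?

The profile should peak just inside the envelope, fall over the width of the compact rim, and settle at a lower level that remains above background through the interior. Lines drawn through pores will show a weak or missing peak, so averaging around the nucleus will lower the peak somewhat without removing it. Occasional interior clumps, including chromatin around nucleoli, will add local bumps.

This is because tagged H2B is incorporated into nucleosomes throughout the genome over the two days of expression. Illuminated miniSOG polymerises diaminobenzidine close to where it sits, and the polymer binds osmium, so more nucleosomes per volume give darker staining. Subtracting the untransfected neighbours removes the ordinary osmium and uranyl contrast.

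Could the tag stick to itself and create the dense rim? It would have to associate strongly enough to pull nucleosomes together or redirect the histone. However, miniSOG is a small, monomeric protein, and H2B's position is set by its assembly into nucleosomes. In moderately bright cells, the fusion should also make up only a minority of the H2B. There is therefore little reason to expect it to rearrange the chromatin, and glutaraldehyde fixes everything in place before the stain develops.

Plot mean density against distance from the inner nuclear membrane for each nucleus, then average within each transfection. The peak's height is a relative measure of compaction, since staining need not be strictly linear with nucleosome number.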